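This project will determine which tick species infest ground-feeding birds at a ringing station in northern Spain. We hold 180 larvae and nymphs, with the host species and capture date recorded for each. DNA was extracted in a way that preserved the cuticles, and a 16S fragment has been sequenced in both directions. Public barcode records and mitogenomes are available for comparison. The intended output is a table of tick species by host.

References will be validated before any tick is named, because no identity threshold excludes a wrongly labelled perfect hit. Mitogenomes receive no exemption, given that the 16S region of JN248424.2, deposited as *Ixodes ricinus*, matches *I. acuminatus*.

We will tabulate plausible species and synonyms against available 16S and COI records. We will seek several independent, morphologically identified vouchers per species and sequence our own where coverage is lacking.

For each marker, references and queries will be aligned across the amplicon alone and placed in a bootstrapped maximum-likelihood tree. References outside their species' cluster will be excluded pending verification. Cutoffs will lie in the gap between verified intraspecific and interspecific distances, defined as differing sites divided by compared sites.

Each query will also be compared with the remaining records under its top hit's name, and an isolated perfect match will prompt review of that record. Final assignments will require agreement among 16S, COI and cuticle morphology. Other specimens will be retained with provisional names, and suspected hybrids will need nuclear markers. Known ticks withheld from the database will be used to test it.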